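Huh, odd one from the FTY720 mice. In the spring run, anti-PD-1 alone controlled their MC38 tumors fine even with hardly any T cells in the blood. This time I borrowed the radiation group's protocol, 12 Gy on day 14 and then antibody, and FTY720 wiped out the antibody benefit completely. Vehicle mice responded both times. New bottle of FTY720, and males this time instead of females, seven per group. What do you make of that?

My best bet is that the difference is real biology. Anti-PD-1 alone can work through T cells already inside an established MC38 tumor, so blocking node egress needn't matter. After 12 Gy, the added benefit may depend on fresh cells from the draining node, because radiation depleted some residents or primed a new wave. Resident T cells can survive irradiation fairly well, though, so depletion isn't a given.

Next I'd check timing. If the borrowed protocol started FTY720 earlier relative to implantation, you may have prevented the initial infiltration. Starting antibody later, on larger tumors, could also increase dependence on recruitment. Compare the two calendars, and ask whether the draining node was in the field.

Sex comes third, since T cells in males tend toward greater exhaustion and might need more replenishment. The bottle is least likely, because inactive drug would have left the response intact. Just check the concentration and weight records for signs of overdosing. With seven per group, also make sure that two animals aren't driving the result.

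To settle it, run antibody with or without radiation, each with vehicle or FTY720, in one sex with one bottle and matched starting sizes. Aim for ten per group, and include radiation plus isotype with and without FTY720, since the drug may weaken radiation itself. Start FTY720 a day before treatment, typically at 1 mg/kg daily, and confirm lymphopenia in blood. A few extra mice for CD8 counts per gram of tumor, about two and seven days after radiation, would show whether numbers dip and recover only with vehicle.

If FTY720 blocks the benefit only in irradiated mice, you have a finding worth pursuing. If it blocks both, return to the spring schedule and compare sexes directly.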